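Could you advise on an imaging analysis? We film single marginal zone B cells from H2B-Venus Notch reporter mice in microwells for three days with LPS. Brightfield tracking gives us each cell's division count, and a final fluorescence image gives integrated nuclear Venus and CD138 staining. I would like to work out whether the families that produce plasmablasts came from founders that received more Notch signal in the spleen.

Most people would double the final intensity once per division to recover signaling history. That can mislead, because at equal division number, cells with more CD138 are more often Venus-low. Also, about half of marginal zone cells start dim despite high Hes1, and these appear readier to differentiate.

Image your founders too. Compare each descendant's background-subtracted Venus with its founder's value divided by 2^n after n divisions, grouping by CD138 and keeping predictions above background. Shortfalls suggest extra loss. The evidence is correlative, so measure Hes1 in sorted dim and bright founders before calling either unsignaled.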